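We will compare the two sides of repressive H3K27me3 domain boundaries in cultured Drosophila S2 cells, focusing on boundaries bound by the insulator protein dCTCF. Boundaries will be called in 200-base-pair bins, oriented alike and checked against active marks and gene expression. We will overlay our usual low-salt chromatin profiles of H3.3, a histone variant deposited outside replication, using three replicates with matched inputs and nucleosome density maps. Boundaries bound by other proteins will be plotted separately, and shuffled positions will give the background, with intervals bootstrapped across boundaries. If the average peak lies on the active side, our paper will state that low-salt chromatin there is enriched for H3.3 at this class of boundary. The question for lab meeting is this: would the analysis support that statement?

Low-salt extraction does some selecting of its own, since it preferentially releases accessible, active chromatin and leaves much compact chromatin behind. The active side of a boundary could therefore yield more material regardless of its histone composition. That would matter if you were inferring H3.3 levels across all chromatin. Your sentence, though, is explicitly about the low-salt fraction, and matched inputs let you judge the signal against the material that went in.

Nucleosome spacing could also shape the peak. Bound dCTCF tends to sit in a nucleosome-depleted gap with positioned nucleosomes nearby, so any histone might show a bump beside it. Your density maps would reveal whether H3.3 simply follows that pattern. The 200-base-pair bins blur positions by about one nucleosome, which limits fine placement but should not systematically move a peak from one side to the other.

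Orienting the boundaries alike puts active genes on the same side, and transcription promotes H3.3 deposition. Nearby promoters could thus explain the enrichment without dCTCF causing it. But the enrichment would still be real, and you claim neither causation nor uniqueness to dCTCF. The separate plots for other proteins will show how general it is. Nor is the comparison circular, because H3.3 plays no part in calling the boundaries.

Finally, neighbouring bins are correlated, so treating them as independent would exaggerate precision. Bootstrapping across boundaries uses the appropriate unit, and if a few extreme sites dominate the average, the intervals will widen accordingly. Shuffled positions supply the baseline, while three replicates show whether the pattern depends on one preparation.

Yes, I am confident that the analysis would support the statement as worded, given an active-side peak that stands above the background you have defined. You can tell lab meeting that you are going ahead as planned.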